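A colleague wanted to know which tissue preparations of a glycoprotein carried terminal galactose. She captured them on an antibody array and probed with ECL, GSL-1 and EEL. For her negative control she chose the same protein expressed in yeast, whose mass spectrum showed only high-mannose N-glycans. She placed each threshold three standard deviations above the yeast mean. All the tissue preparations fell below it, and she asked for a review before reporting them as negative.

The conclusion does not yet follow, because the control was chosen for its composition and its binding was never examined. All three lectins can bind a yeast glycoprotein that lacks their textbook ligand. With ECL and GSL-1, it can outshine a form that really carries galactose, putting true positives under the threshold. Cross-reaction with high-mannose glycans is a plausible but unproven explanation, and not every lab sees the effect.

She should first compare her yeast spots with buffer-only spots, lectin by lectin. She should then digest the tissue protein to make a matched control, using β1-4-galactosidase for ECL and α-galactosidase with α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative, also for EEL, if the ligands are N-linked. She needs a mock digest, independent proof of removal and equal capture by antibody probe.

Each new threshold is the digested replicates' mean plus three standard deviations. Positives must pass it and fade on digestion. Naming the ligand as galactose requires galactosidase sensitivity or mass spectrometry, since PNGase F also removes high-mannose glycans.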